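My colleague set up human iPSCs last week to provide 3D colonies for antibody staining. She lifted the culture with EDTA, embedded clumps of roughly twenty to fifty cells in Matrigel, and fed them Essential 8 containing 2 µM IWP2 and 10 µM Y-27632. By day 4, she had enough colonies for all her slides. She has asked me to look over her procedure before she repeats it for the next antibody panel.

Her procedure is suitable, and she can repeat it unchanged. The point worth considering with this medium is how the cells enter the gel. When they are fully dissociated and sparsely embedded, Y-27632 gives incomplete protection in albumin-free Essential 8. That situation calls for adding 1% serum albumin to the 10 µM inhibitor at seeding, or replacing the two with 10% CloneR. Findings on that remedy differ among labs, so anyone adopting it should compare it against inhibitor alone in their own line.

She embedded clumps of twenty to fifty cells, however. Those cells keep their contacts with their neighbours and never face the isolation that the extra albumin is meant to help them survive. Her purpose also requires no claim that a colony arose from one cell, and her yield already meets her needs.

She should keep the clump size similar, maintain IWP2 throughout, and fix at the same age so that the two panels are comparable. Any cultures she keeps can be passaged every four to six days as usual.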